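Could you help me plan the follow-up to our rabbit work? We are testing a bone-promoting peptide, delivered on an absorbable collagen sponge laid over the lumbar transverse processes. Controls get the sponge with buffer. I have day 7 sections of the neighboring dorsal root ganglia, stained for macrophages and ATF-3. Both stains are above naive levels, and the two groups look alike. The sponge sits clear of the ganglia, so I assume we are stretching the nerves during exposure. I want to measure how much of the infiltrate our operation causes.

You will need rabbits that have the operation and receive no sponge. Macrophages clear absorbable collagen, and a sponge holding only buffer can recruit them to nearby ganglia and nerves that it probably never touches. Your ATF-3 staining does not settle the cause, because surgery alone can induce ATF-3 just as strongly while drawing fewer macrophages.

1. Randomize animals to surgery alone, sponge with buffer, or sponge with peptide, keeping the exposure identical. The first group matters most. Naive or contralateral ganglia supply a baseline but cannot replace it.

2. Collect tissue around days 1, 3 and 7, to catch early injury, drug-related inflammatory transcripts and later macrophage accumulation, respectively.

3. Count macrophages per tissue area in both ganglion and spinal nerve, using an antibody validated in rabbit. Bulk CD68 mRNA can miss a difference that counts reveal.

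4. Calculate three differences for each outcome. The surgical effect is surgery alone minus baseline. The implant effect is buffer sponge minus surgery alone. The added peptide effect is peptide sponge minus buffer sponge. Your present comparison of controls with naive animals adds the first two together.

5. Interpret the stains separately. If the sponge leaves ATF-3 unchanged but raises macrophage counts, surgical injury cannot be the whole explanation.

6. Before calling the cells harmful, check whether they coincide with pain behavior and inflammatory gene expression. Late arrivals without either may be serving resorption or repair.

The evidence for this effect is limited to a little rat work with one collagen product, so let your own animals establish its size and timing. Separating collagen from buffer would take a saline-soaked sponge group, and testing a peptide–sponge interaction would take peptide without sponge.

For now, report that macrophages rose in both implanted groups with no detectable added peptide effect. Name the buffer-soaked sponge as a likely contributor that your design cannot separate from surgery.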